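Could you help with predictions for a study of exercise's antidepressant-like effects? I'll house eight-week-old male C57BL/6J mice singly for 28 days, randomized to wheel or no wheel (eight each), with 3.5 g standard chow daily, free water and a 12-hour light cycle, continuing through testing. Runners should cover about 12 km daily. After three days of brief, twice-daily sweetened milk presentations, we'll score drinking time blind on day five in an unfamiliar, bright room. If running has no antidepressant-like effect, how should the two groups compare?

Imagine that the runners drink for longer, you call it an antidepressant-like effect, and that turns out to be wrong. Housing, milk exposure and food were identical, so what could have been missed? I'd look at the ration, because equal food doesn't mean equal hunger.

A singly housed adult male of this strain eats roughly 3.5–4 g of standard chow daily, so your allowance is around maintenance for a sedentary mouse. Mice running 12 km a day normally compensate by eating more, as a rough estimate 20–40% more. Yours can't. Over four weeks they should become leaner and hungrier, and food restriction can itself sustain heavy running. You would effectively be comparing food-restricted runners with nearly satisfied controls.

That is likely to matter, because the test sets the attraction of a caloric reward against reluctance to feed in a bright, unfamiliar place. A sustained deficit of this size is comparable to those deliberately used to motivate mice to work for food. Thirst is a much smaller concern with water freely available. Even similar drinking during the brief training sessions wouldn't clear hunger, since both groups may drink near their maximum when they feel safe, with the difference emerging only when drinking carries a perceived risk.

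With no antidepressant-like effect, I'd therefore still expect runners to drink for longer, and probably to start sooner, mimicking the result you hope for. I'd feed both groups freely, or adjust rations to prevent the deficit, and track intake, weight and ideally body fat. Add a home-cage test of equal length, long enough to avoid a ceiling, and compare how much novelty suppresses drinking in each group. If the fixed ration must stay, include sedentary mice restricted to match the runners' weight trajectory, and set weight-loss limits for both.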